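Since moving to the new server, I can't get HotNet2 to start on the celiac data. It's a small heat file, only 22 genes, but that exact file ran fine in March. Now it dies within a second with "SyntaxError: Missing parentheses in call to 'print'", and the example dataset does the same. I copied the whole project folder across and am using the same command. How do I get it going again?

Your new server is running HotNet2 under Python 3, and the code needs Python 2.7. That error comes from old-style print statements, before your data are even read.

1. Create an environment with `conda create -n hotnet2 -c conda-forge python=2.7 pip`, then run `conda activate hotnet2`. If you lack conda, Miniforge installs without admin rights.
2. From the HotNet2 folder, run `python -m pip install -r requirements.txt`, or install the versions in its README. Keep the old versions, particularly for NetworkX, whose interface changed in 2.0. If the old server is accessible, `pip freeze` there gives you the exact list.
3. Confirm that `python --version` says 2.7, then run the example followed by your celiac file. Call the script explicitly with `python`, and activate the environment inside any batch job.

If you then get errors about the optional C or Fortran extensions, rebuild them on this server. If conda isn't allowed, use a Python 2.7 container. Editing the print statements is likely just to expose more incompatibilities.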